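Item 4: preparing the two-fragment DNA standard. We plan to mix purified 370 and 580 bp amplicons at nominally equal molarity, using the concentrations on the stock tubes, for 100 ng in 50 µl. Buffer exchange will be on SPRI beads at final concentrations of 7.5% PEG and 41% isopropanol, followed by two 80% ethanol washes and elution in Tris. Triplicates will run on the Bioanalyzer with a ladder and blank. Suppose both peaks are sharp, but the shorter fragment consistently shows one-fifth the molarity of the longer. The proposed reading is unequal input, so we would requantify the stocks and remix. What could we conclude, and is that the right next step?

A shortage of the smaller fragment after SPRI naturally raises the question of whether the beads treated both lengths alike. With PEG and salt alone, 7.5% could put the cutoff uncomfortably near a few hundred base pairs. Your mixture also contains 41% isopropanol, however, which drives much shorter DNA onto the beads, so both 370 and 580 bp should be well inside the recovered range. Washing in 80% ethanol keeps both bound, and both should elute readily in Tris. Losing beads would lower the yield without changing the ratio.

Could the two be measured differently? The Bioanalyzer's signal follows mass, so an equimolar mixture gives the shorter fragment about 64% of the longer one's mass, but the reported molarity already corrects for length. Accidentally mixing equal masses would give about 1.6 times as many short molecules, which is the wrong direction. Your nominal 2 ng/µl is measurable on an appropriate chip, both sizes lie well clear of the markers, and ordinary quantification error is far below fivefold. Sharp peaks argue against substantial degradation, while agreement among triplicates makes a bad well unlikely.

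That leaves the numbers on the two tubes, which nothing in the procedure has shown to be comparable. They may come from different days or methods, and an absorbance reading counts residual primers and nucleotides along with the amplicon, in proportions that can differ between preparations. An overstated concentration for the short stock, an understated one for the long stock or a single dilution error would carry through every replicate exactly as you describe.

You could therefore conclude that the finished mixture is far from equimolar and that unequal input is the most likely cause, although the ratio alone cannot tell you which stock or dilution was responsible. A separate bead recovery experiment would be chasing an explanation that your binding conditions already make improbable. Requantify both stocks with a double-strand-specific dye, remix at about 39 ng of the shorter fragment to 61 ng of the longer, and keep the cleanup as written.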